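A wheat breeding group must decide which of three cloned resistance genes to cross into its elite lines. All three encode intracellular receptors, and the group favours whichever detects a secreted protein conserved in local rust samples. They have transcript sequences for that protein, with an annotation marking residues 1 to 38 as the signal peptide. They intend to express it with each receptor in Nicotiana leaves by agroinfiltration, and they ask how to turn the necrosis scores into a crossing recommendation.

The recommendation depends on what a green patch means, so work through how one arises.

Necrosis requires enough effector inside the cell, in a form that the receptor can detect. A signal peptide directs protein into the secretory pathway, so a full-length construct may fail even with the right receptor. Removing the peptide addresses this, but the cut is placed by software. If it falls a few residues too far along, it may remove something needed for stability or recognition, and the trimmed protein can fail where the whole one would work. Either design alone could therefore make the breeders discard a useful gene. It follows that the starting residue must be varied before the receptors are judged.

1. Obtain the entire spliced coding sequence, from start to stop, so that PCR can supply every version.
2. Run a second cleavage predictor. Disagreement is a warning, and 38 residues already exceeds the rough threshold of 30 for doubt.
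3. Choose the full-length protein and deletions of 20, 26, 32 and 38 residues, adding any other predicted site. On a small budget, begin with full length and one deletion of 20 to 26.
4. Since k residues occupy 3k nucleotides, place a start codon before nucleotide 3k + 1 and continue through the native stop. These deletions begin at nucleotides 61, 79, 97 and 115.
5. Using a single vector, test each version alone and with each receptor, beside an established recognised pair.
6. Credit a receptor with recognition if any version repeatedly causes necrosis that depends on it.
7. Where feasible, recheck negatives in resistant and susceptible wheat, since the natural host may reveal a weak response.

Base the crossing shortlist on the whole panel. The spacings come from limited evidence and are only starting points, and an active deletion does not show where the fungus cuts its protein.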